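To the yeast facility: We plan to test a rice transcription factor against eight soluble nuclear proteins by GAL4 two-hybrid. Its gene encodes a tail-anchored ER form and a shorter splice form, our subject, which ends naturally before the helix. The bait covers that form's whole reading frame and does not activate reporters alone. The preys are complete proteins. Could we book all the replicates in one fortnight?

Self-activation is the usual obstacle with a transcription factor, but your bait is free of it.

A bait that ends short of a membrane helix did make me pause. Removing part of a protein can remove contacts or positioning that binding relies on. For tail-anchored ER proteins, an anchor deletion can wipe out a signal that the intact protein gives, and a fortnight of replicates would merely repeat the false negative.

For that to happen, however, the construct must lack something that the natural protein has. Your splice form never has an anchor, and your preys are whole, so nothing has been lost.

Please book the fortnight and send the plasmids as they are. We will transform in the first week, then mate three independent bait transformants with each prey and the empty vector, and score histidine and adenine selection by the end of the second.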